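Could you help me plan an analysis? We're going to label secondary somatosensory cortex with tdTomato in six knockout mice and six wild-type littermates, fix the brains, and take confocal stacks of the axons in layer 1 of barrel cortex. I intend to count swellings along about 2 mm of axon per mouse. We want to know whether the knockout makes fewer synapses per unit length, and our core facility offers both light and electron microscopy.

Test whether your genotype difference survives counting errors before calling it synapse loss. Expect only about 63% of these swellings to be synaptic, a provisional figure from a single mouse. Even large ones can lack a synapse, while synapses between swellings go uncounted. Labs get differing results, so check your own material.

Compute density as p × N / (s × L). N is the swelling count, L is axon length, p is the synaptic share of swellings, and s is the share of presynaptic sites you detect. Vary p and s widely and separately for each genotype, since a shared correction simply cancels in the ratio.

If the difference holds throughout, report raw varicosity density with that range.

If it doesn't, use the core's volume electron microscopy. Put 5 µM DiD in the perfusion flush, fix with 2.5% paraformaldehyde and 1.25% glutaraldehyde, and align the two image sets on vessel branch points. Identify your axons by path and swelling pattern, then score swellings for p and shafts for s, ideally in several mice per genotype. Correct each group with its own values and carry their uncertainty into the comparison.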